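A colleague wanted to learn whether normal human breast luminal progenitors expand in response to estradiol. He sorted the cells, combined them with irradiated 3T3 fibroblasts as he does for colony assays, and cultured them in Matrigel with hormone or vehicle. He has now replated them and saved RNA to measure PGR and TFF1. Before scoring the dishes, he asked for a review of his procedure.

The fibroblasts were present during hormone treatment, and that changes what his counts can mean. Feeders alone can push progenitor frequency to almost twice its baseline, so an estradiol response that would otherwise be about twofold may barely show. A small difference between his dishes would not establish that the hormone is inactive.

He should repeat the experiment with progenitors only, which can hold their frequency for two weeks when densely seeded. Having assayed the sorted input, he should place 50,000 cells on 50 µL of set, growth factor-reduced Matrigel per well of a 96-well plate, avoiding phenol red throughout. Seven days in SF7 plus 100 µg/mL bovine pituitary extract will establish them. Seven extract-free days follow, with ethanol, 10 nM estradiol, estradiol plus 500 nM fulvestrant, or fulvestrant by itself. Feeding at intervals of two to three days is reasonable, though unvalidated. Feeders enter only when the dissociated gels go into matching colony assays.

Dividing colonies by epithelial cells plated gives frequency. Multiplying that by cells recovered gives final progenitors, and dividing by starting progenitors (input frequency times cells seeded) gives absolute expansion. Vehicle should remain close to input, since a large rise hints at another stimulus. Fulvestrant should remove the gain. If it undershoots vehicle, the antagonist-only wells and a viability count will help distinguish residual matrix estrogen from toxicity.

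His RNA panel also needs widening. Estradiol generally induces PGR, but laboratories differ, and flat PGR and TFF1 would be insufficient grounds for dismissing the cells. He should rest extra established gels for 48 hours in medium with 5% charcoal-stripped serum, give estradiol or vehicle for 24 hours, and read PGR, GREB1, H19 and ESR1 side by side. The seventh treatment day is worth considering too.

This advice rests on limited evidence, experience elsewhere is mixed, and seeding density may contribute. He can check it with parallel treatments containing 200,000 feeders and equal progenitor numbers. Uncultured or sparser cells need a survival pilot first.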